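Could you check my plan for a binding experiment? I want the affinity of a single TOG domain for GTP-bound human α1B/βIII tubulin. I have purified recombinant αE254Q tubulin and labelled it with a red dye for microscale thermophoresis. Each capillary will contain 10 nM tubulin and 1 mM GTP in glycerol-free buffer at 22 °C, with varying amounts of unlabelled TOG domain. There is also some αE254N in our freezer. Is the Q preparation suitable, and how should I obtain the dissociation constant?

Use the αE254Q preparation as it is. This mutant becomes misleading when it is assembled into microtubules to represent the GTP cap. There it grows and nucleates too fast, curves and probably understates expansion, likely because a small perturbation is repeated throughout the lattice. Such work calls for about 20% Q with 80% αE254N. Your tubulin is at 10 nM, far below the concentrations used for assembly, so you are measuring free dimers. There is no lattice to correct, and adding N would only put a second binding species in the capillary.

1. Thaw both proteins on ice, spin out aggregates in the cold, and measure the concentrations of the supernatants.
2. Prepare sixteen twofold dilutions of the TOG domain, with the highest final concentration at least twenty times the expected dissociation constant. Keep the buffer identical throughout, and include 0.05% Tween 20 to limit sticking.
3. Mix each dilution with an equal volume of 20 nM labelled tubulin, keeping GTP at 1 mM. Include a sample without TOG domain.
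4. Incubate for about 15 minutes and load the capillaries. Check that the starting fluorescence is even and that the traces show no aggregation. Read them again later to confirm equilibrium.
5. Fit the signal as S = S0 + ΔS × f. The bound fraction is f = [(T + L + Kd) − √((T + L + Kd)² − 4TL)]/(2T), where T is total tubulin and L is total TOG domain.
6. Make sure the curve reaches both plateaus. If Kd falls well below 10 nM, lower the tubulin concentration or report an upper limit.
7. Repeat with three independent dilution series.

Report the result as the affinity for soluble, labelled αE254Q dimers, together with the buffer and temperature.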